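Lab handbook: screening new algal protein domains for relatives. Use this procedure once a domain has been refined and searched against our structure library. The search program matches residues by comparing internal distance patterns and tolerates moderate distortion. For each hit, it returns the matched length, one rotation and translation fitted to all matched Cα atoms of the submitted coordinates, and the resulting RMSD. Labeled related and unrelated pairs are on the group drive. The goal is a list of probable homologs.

These numbers arise in two stages, as the program first pairs residues and then superposes them. In programs that move each fragment independently during the second stage, unrelated domains also obtain low RMSDs, and the matches must be rescored with a single fit. Ours applies one transformation to the submitted coordinates, so differences in overall arrangement remain visible and the standard procedure holds.

1. Take RMSD and matched length N directly from the report. Another superposition would return the same value.

2. Run the labeled pairs with identical settings, so that their scores are comparable with yours.

3. Calculate s = RMSD − mN, because a close fit means more when it covers many residues. Select m and a cutoff that exclude the most unrelated pairs at the sensitivity you require.

4. Check the cutoff on superfamilies left out of calibration. Count difficult decoys separately, since random pairs are easily rejected.

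5. List hits below the cutoff as probable homologs. Seek supporting sequence or functional evidence, because a shared fold alone does not prove ancestry.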